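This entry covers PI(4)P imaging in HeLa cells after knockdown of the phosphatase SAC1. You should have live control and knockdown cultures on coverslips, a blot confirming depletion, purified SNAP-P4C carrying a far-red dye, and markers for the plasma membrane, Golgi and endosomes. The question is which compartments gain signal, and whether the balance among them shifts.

1. **Assign all coverslips to one saponin protocol.** This decision matters most. Separate digitonin and saponin preparations are an antibody requirement. Under the conditions below, SNAP-P4C labels all three compartments together, and splitting samples would forfeit within-cell comparisons. Why the reagents differ is unsettled, so follow the whole recipe.

2. **Fix with 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C.** Leave for 20 minutes at room temperature to stabilize cell structure.

3. **Rinse twice and quench for 20 minutes** with 50 mM ammonium chloride in PBS, which neutralizes leftover aldehyde.

4. **Transfer to ice and wash** with cold 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2, so that membranes are chilled before meeting detergent.

5. **Incubate on ice for 45–60 minutes** in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. This blocks, permeabilizes and stains at once.

6. **Wash three times in cold buffer, then post-fix** in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature to secure bound probe. Quench, rinse and mount.

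7. **Measure within marker-defined masks.** For each cell, divide mean Golgi intensity by mean plasma membrane intensity after subtracting background from both. Report a relative index, because detection efficiency may vary between compartments.

8. **Verify each pool,** since the evidence for simultaneous detection is mostly qualitative. Treat separate cultures with 100 nM inhibitor for 30 minutes. GSK-A1 should mainly reduce surface signal, PI4KIIIβ-IN-10 Golgi signal, and PI-273 endosomal and some Golgi signal. Confirm that your index responds.

9. **Check preservation** by imaging cells weakly expressing GFP-P4C live and after staining. Avoid strong expression, which occupies the lipid and can block the probe.

10. **Interpret cautiously.** Only unoccupied lipid is detected, so darkness does not prove absence. Nuclear signal is probably nonspecific.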